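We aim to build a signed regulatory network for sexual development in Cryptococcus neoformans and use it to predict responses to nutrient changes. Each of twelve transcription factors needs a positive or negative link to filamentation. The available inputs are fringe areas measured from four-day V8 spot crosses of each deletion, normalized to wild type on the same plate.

Link signs will come from onset and interior filamentation. Fringe area can invert a link, and the predictions that depend on it, because a repressor deletion may filament by about 8 hours yet leave a small late fringe.

Equal partner mixtures at matched counts will be diluted until interior cells are separated while wild type still filaments. They will be spread over thin V8 films on slides and kept moist at 26°C under uniform lighting, with unmated parents as controls. We will image at 100–200× at about 8–9 hours, before appreciable wild-type filamentation, and again at 18 and 44 hours. Filaments per cell will be calculated for interior fields of comparable density.

Deletions that start earlier and score higher will receive negative links. Those that start later and score lower will receive positive links, and the rest will remain unsigned. Overexpression and early pheromone time courses will check the assignments.

The frequency of reversal is unknown and results across labs conflict, so we will check each sign against concurrent spots and report disagreements.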